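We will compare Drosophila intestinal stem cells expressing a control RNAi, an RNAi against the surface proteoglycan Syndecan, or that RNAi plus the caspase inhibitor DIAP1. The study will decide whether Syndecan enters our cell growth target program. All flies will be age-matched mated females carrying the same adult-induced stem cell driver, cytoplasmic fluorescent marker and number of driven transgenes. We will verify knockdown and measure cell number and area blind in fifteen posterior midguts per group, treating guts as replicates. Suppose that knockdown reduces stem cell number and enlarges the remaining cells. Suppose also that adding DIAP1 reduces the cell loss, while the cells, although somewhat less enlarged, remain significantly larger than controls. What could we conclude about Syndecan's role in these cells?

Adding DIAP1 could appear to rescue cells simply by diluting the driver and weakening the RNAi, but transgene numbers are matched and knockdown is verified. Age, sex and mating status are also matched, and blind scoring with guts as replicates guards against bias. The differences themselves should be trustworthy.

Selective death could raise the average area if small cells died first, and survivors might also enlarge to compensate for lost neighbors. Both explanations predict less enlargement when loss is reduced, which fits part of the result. Whether the remainder needs another Syndecan function depends on how large these cells would be with DIAP1 alone. None of the three groups supplies that number. Matching transgene counts controls for driver dilution, but it does not make a caspase inhibitor biologically inert, so the comparison with controls mixes two manipulations.

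Nothing in the design predicts what DIAP1 does to area. As a matter of observation, it can enlarge these stem cells by itself, although the evidence is limited and the mechanism unknown. A complete reversal of the knockdown's enlargement could thus look partial, because the rescuing transgene adds some of its own.

The result would support a role for Syndecan in stem cell maintenance, with loss that is probably partly caspase dependent. It clearly would not establish an effect on size independent of apoptosis. The experiment should include DIAP1 with control RNAi before Syndecan enters the program. Only enlargement beyond that group, again with guts as replicates, would support a separate effect, while equal enlargement would leave the question open.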